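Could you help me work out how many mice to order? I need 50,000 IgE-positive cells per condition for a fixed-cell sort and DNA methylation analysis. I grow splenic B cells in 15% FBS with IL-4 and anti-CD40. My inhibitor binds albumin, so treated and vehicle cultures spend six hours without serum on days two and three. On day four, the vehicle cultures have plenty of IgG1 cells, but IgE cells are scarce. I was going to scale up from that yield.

Add about 100 ng/mL corticosterone during both treatment windows, and remeasure the yield before ordering animals. FBS provides glucocorticoids that support IgE switching. Even two short gaps reduce it while sparing IgG1, so your present yield probably overstates how many mice you need.

Run a pilot in which each spleen supplies uninterrupted-serum cultures, plain serum-free cultures and a steroid titration, all with identical washing and solvent. Count IgE by intracellular staining after one minute in 0.1% trypsin, a cold serum quench and fixation, so that captured antibody does not inflate the yield. Pick the dose that matches uninterrupted serum. Resist maximizing IgE, because that could change the biology you intend to profile.

Next, give that dose to both inhibitor and vehicle cultures. For each condition, the cells to plate equal 50,000 divided by the product of fold expansion, IgE-positive fraction and the fraction surviving staining and sorting. Sum across conditions and divide by B cells per spleen to get mice per replicate. Allow for steroid-free wells too, because your inhibitor might block the steroid's contribution.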